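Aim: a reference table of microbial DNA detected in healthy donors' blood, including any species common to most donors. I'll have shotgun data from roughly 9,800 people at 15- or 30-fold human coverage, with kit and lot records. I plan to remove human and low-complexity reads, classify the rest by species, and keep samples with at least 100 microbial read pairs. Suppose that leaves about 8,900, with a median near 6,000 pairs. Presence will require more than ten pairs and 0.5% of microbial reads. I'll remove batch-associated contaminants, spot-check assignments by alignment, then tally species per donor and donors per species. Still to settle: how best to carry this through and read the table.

The first thing I'd check is whether shallow microbial sampling could hide a common species. At 6,000 pairs, your 0.5% cutoff is about 30 pairs, so a species at 1% yields around 60 and is almost always called. The ten-pair floor only takes over below about 2,000 pairs. Your shallowest samples will miss things, but with over 4,000 donors above the median, a widespread species comfortably above threshold could hardly escape. DNA below that threshold could, which simply defines the table's scope.

Contaminants matter more for individual entries, since one shared by every lot can survive batch filtering. Compare survivors with known reagent organisms, and align every high-prevalence candidate, looking for reads spread across its genome.

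I'd go ahead as planned. Keep the original microbial total as the denominator so that removing contaminants doesn't promote trace signals. Report each species' donor count, prevalence among the roughly 8,900, read support and lot distribution, and note the 900 exclusions. Show prevalence by coverage and in the deeper half too. If nothing approaches a majority, conclude that no species is common to most donors at these detection limits. Entries represent detected DNA and don't establish living residents.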